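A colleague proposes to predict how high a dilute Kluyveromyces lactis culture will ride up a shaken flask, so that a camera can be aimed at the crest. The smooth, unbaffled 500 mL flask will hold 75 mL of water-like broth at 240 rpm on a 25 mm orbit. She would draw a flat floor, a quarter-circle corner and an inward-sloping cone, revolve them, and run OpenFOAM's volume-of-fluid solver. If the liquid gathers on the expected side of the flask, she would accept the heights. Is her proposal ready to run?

The quarter circle ends vertically while the cone leans inward, so her model has a kink that the glass lacks. In OpenFOAM simulations of 40 mL of water in a 250 mL flask at 250 rpm on a 25 mm orbit, such a kink lowers the crest and tail, by about 15 mm at worst, and adds a false shoulder. The liquid's overall position still looks right, so her acceptance test would miss it. The size of the error in her larger flask is not established, but a similar effect would aim the camera too low.

The essential revision is to make the junction tangent. She should measure the maximum inner radius R, corner radius r and cone angle α from vertical. She should then continue the base arc through 90° + α and attach the cone at height r(1 + sin α) and radius R − r(1 − cos α). In the 250 mL water case, this removes the shoulder and most of the height error.

Next she should apply a rotating horizontal acceleration of (2πn)²d₀/2, with n in revolutions per second and d₀ the orbit diameter, giving about 7.9 m/s². She should use k-ω SST turbulence, since a laminar model can underestimate power input by half in the water case. A first wall layer of 140 µm is a reasonable start.

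To obtain the outline, she should plot the height where liquid fraction crosses 0.5 against angle, sampling 50–1050 µm from the wall in 200 µm steps. A nearly constant height all the way round is wall film, and means she must move inward to find the bulk liquid.

If the camera later disagrees by more than a few millimetres, she should examine sampling distance, wall mesh and the real flask's dimensions. Redrawing the wall costs almost nothing, so my recommendation is to approve the run with the tangent junction.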